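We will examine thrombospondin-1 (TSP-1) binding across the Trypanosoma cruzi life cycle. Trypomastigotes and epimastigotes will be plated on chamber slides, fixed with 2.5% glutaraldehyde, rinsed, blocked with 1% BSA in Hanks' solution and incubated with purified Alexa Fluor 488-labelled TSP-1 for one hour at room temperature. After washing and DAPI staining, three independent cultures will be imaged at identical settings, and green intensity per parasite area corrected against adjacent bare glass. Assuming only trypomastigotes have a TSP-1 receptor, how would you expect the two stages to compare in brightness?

A receptor should add signal only to trypomastigotes, but could labelled TSP-1 stick to both stages? Unquenched glutaraldehyde leaves aldehydes that capture protein, although BSA should occupy many of them. More seriously, 2.5% glutaraldehyde makes the cells themselves fluoresce strongly in green. Subtracting bare glass removes neither background, and autofluorescence may differ between stages. Use formaldehyde with a glycine quench, or bind before fixing, and include no-probe and unlabelled-competitor controls for each stage.

As designed, both stages will glow green. Trypomastigotes may be somewhat brighter, but the contrast will be compressed and possibly hidden, so brightness will not reliably show which stage has the receptor.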